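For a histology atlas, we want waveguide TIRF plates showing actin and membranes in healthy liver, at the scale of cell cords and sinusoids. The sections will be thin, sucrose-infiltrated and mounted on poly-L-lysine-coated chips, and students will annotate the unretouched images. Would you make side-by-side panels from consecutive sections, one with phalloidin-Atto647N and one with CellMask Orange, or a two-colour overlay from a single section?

An overlay asks two labels to share a specimen and still report only its anatomy. That can't be taken for granted, because a combination may add features of its own, and a method that sees only a thin layer above the support displays surface deposits vividly.

In your overlay, the additions would be bright dots in the actin colour. A beginner has no way of telling these from liver structures, and would learn that healthy tissue contains actin bodies that aren't there.

On these chips, phalloidin produces such dots when paired with CellMask but not on its own. It is tempting to blame Atto647N for being sticky, yet the Atto565 conjugate is affected as well. The mechanism hasn't been established, and neither blocking nor reversing the staining order is a proven fix.

I would make the side-by-side panels, since consecutive sections match well enough at the scale of cords and sinusoids. Keep them on different chips so that they never share liquid. Use phalloidin at about 1:100 on one and CellMask at 1:2,000 on the other, for 15 minutes each, then Sytox Green at 1:500 on both to find corresponding fields. The membrane dye will also coat the chip. Bleach through the waveguide until the off-tissue haze stops fading, and then photograph the tissue, whose signal generally holds for over five minutes.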